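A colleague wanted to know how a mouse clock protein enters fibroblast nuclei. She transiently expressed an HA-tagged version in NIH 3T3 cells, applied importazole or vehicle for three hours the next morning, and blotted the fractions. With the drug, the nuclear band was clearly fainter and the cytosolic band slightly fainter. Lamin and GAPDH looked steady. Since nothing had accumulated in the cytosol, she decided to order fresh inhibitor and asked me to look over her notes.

Her inhibitor may be fine. Importazole can lower levels of transiently expressed proteins within three hours, hiding cytosolic accumulation. She should repeat the experiment at least three times alongside a non-nuclear HA protein driven by the same promoter. Import dependence is supported only if her protein consistently loses proportionally more nuclear than cytosolic signal, beyond the control's general decline and without similar nuclear loss in the control. The decline is not universal, and the two proteins may respond differently, so she should compare treated and vehicle whole lysates for each.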